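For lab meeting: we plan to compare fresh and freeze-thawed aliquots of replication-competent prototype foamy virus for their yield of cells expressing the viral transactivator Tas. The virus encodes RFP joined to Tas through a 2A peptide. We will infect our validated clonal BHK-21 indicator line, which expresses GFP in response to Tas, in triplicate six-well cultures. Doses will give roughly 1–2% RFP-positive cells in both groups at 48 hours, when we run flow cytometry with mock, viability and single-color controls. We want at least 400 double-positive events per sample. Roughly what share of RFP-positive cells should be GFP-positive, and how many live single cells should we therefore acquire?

I need the probability of GFP given RFP, and the two colors are not independent. The 2A peptide yields RFP and Tas from the same translation event, so a cell making RFP is also making the activator of its GFP reporter. A low infection rate makes red cells rare without making them less likely to turn green.

That coupling needs a responsive reporter in each cell and functional Tas. A validated clonal line makes a large silent subpopulation unlikely, and the virus needs Tas to replicate, so the tag cannot have abolished its activity. Timing could leave some red-only cells, particularly recent secondary infections, because GFP must be transcribed and translated after Tas appears. However, RFP also needs time to accumulate and mature, and strong viral expression itself depends on Tas. By 48 hours I expect most detectably red cells to be green.

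Foamy virus can fuse BHK-21 cells, and syncytia may be lost from the singlet gate. At 1–2% infection fusion should be limited, and losing a syncytium removes both colors together. Freeze-thawing should mainly reduce the number of infectious particles, leaving the link between Tas and GFP intact in cells that do become infected. The planned controls cover autofluorescence, dead cells and spillover.

I therefore expect most or nearly all RFP-positive cells to be GFP-positive, with 90% as a planning estimate. At the lower infection rate, double positives would make up 0.9% of live singlets, so 400 events require about 45,000 cells on average. Acquiring 60,000 gives about 540, with a counting standard deviation near 23, and still gives 480 if the overlap is only 80%. A six-well culture supplies that easily.

I will go ahead with about 60,000 live single cells per sample, which leaves little risk of falling short of 400 double positives.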